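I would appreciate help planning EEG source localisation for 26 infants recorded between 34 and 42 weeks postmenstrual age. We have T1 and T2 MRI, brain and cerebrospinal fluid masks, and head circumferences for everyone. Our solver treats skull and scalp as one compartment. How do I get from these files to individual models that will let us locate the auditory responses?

Your electrode positions and outer compartment thickness both depend on the scalp surface, so settle that first. Resist giving both contrasts to FSL Betsurf. Throughout your age range, adding T2 can more than double the 95th-percentile surface error while the mean still looks respectable.

After removing cropped, motion-distorted or swollen heads, threshold each T1 where w0 × w1 × (m0 − m1)² peaks. The w terms are the voxel fractions in the two resulting classes, and the m terms are their average intensities. Fill the mask in all three planes and use its one-voxel boundary for the electrodes. Subtract brain and cerebrospinal fluid from the filled head to obtain your combined compartment.

Before solving for sources, trace about a dozen heads across four ages, with two repeated independently. Compare thresholding and T1-only Betsurf with these, using nearest-boundary distances in both directions. If means are alike, prefer the lower 95th percentile and maximum, which will probably favour thresholding. This check matters because the advice has had little testing across scanners. Finally, look for systematic differences between modelled and taped circumferences.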